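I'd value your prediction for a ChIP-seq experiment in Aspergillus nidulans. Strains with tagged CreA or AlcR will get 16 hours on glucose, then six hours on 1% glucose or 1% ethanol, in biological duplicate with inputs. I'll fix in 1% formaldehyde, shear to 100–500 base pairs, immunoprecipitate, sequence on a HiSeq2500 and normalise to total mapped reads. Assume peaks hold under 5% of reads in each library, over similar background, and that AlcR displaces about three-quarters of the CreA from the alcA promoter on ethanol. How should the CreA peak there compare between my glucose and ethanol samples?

The detail that catches my eye is normalising to total mapped reads across two conditions in which CreA binding may change throughout the genome. Sequencing reports each site's share of a library, so if CreA leaves many promoters on ethanol, the freed reads get redistributed over whatever remains. In principle that could inflate the residual alcA peak and hide some of the loss.

How large could that be here? Peaks hold under 5% of the reads, so more than 95% of each library is background, and you're assuming that background is similar. The scaling is therefore set almost entirely by something that stays put. Even if every CreA peak vanished on ethanol, the background share would only go from about 95% to 100%, shifting the scale by roughly 5% at most. That would turn a true 25% remaining into about 26%, which is negligible beside a fourfold change. Library preparation biases, such as those from GC content, act on the same alcA sequence in both conditions and should largely cancel, while your inputs and duplicates will show local shearing differences and ordinary scatter.

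So I'd expect a clearly smaller CreA peak on ethanol, at the same position, with about a quarter of the glucose signal above background. That is a drop of roughly two log2 units once background is subtracted. Raw height or fold enrichment will fall a little less, because the baseline stays. For example, a peak at 13 times background on glucose would come down to about 4 times background on ethanol. The duplicates won't land on exactly fourfold, but with a well-enriched glucose peak the drop should be obvious in both, and the AlcR strain should show the opposite change at that promoter. Total-read normalisation is fine for this comparison.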